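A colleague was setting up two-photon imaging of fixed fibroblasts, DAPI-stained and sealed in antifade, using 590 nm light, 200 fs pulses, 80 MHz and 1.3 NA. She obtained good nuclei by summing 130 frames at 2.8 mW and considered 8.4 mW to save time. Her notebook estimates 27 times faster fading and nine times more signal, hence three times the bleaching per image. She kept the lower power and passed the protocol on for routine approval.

The estimate assumes cubic bleaching, which is not a dependable default for DNA stains. For this preparation, expect a bleaching exponent above 1 but not beyond 2, and a signal exponent near 1.7. Tripling power then accelerates fading 3–9 times, while as few as 20 frames suffice. The equal-count dose stays roughly level, at 0.5–1.4 times, or perhaps 1.8 with saturation. As these figures are provisional, she should measure fading per frame divided by signal per frame on fresh fields at three powers spanning that range, then adopt the fastest acceptable setting.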